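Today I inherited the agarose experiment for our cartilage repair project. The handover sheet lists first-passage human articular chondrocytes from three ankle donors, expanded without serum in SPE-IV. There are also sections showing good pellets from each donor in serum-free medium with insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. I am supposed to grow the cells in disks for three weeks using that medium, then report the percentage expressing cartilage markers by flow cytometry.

My first question is whether the pellet recipe will carry over to a gel. That transfer can fail with marrow MSCs expanded serum-free, which may die in agarose unless some expansion medium, about 5%, stays in the feed. The sheet says these are articular chondrocytes, though. They tolerate agarose in plain induction medium, so I have no reason to add SPE-IV. I will run the job as specified.

1. I will prepare high-glucose DMEM containing 1% ITS, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 1% penicillin/streptomycin, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.
2. I will mix the cells into 2% low-melting agarose at 9 million per mL and make 100 µL disks for 24-well plates. Each disk takes 900,000 cells, so I need counts before settling on replicates.
3. I will replace the medium on each of the first three days, and at intervals of two to four days afterward.
4. At day 21, I will reserve one whole disk per donor for routine live/dead staining. Each of the others gets 500 µL of agarase at 100 U/mL for an hour at 37°C.
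5. I will label the released cells with a fixable viability dye and an antibody to surface integrin α10, then fix and permeabilize them for procollagen IIB staining.
6. I will gate on live single cells, set thresholds using staining controls, and report each marker by donor.

IIB will be my main readout because it is specific to cartilage. An antibody to all type II collagen would also detect IIA, and α10 by itself would miss some IIB-positive cells. Digestion may damage cells, so any statement I make about survival in culture will come from the whole disks.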